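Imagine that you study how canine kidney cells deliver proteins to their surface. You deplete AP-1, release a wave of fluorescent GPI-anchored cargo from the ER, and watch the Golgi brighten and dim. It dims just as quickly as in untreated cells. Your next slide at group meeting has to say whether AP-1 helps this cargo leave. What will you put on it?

So far, you can say only that exit speed is preserved. When sorting fails, tubules pulled along microtubules can carry cargoes away together. So take the microtubules away. Run both groups with and without 10 µM nocodazole, from four hours before release onward, and check that controls still export. Divide the depleted cells' exit time constant by the control's. If that ratio grows in nocodazole, suspect a bypass. Then, with microtubules intact, see whether normally separate cargoes share tubules. We know this mainly from HeLa cells, so let these tests decide for yours.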